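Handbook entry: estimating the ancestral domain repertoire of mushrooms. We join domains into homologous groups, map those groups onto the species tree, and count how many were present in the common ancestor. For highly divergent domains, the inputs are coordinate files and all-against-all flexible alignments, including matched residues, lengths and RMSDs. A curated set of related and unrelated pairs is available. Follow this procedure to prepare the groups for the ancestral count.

1. Keep each alignment's matches but discard its fragment movements. Even penalized bending makes unrelated domains look alike, and false links merge groups and distort their ages.
2. Superimpose the original matched Cα atoms once, without trimming, so that RMSD reflects overall arrangement.
3. Link pairs with low RMSD − mN, where N counts matches. Calibrate m and the cutoff on curated pairs, because acceptable RMSD depends on length.
4. Review links before grouping and counting, since hinges can hide relatives and a shared fold does not prove ancestry.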